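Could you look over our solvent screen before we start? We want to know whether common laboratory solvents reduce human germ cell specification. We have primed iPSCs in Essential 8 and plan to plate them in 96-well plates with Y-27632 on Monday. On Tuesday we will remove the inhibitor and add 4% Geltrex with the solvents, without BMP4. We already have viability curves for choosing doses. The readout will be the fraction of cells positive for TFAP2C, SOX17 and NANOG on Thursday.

Your screen could make every solvent look harmless, because even untreated wells would lack germ cell-like cells. Matrix added at 24 hours gives mostly epiblast-like or amniotic tissue.

Move the Geltrex to Monday. Seed 35,000 cells/cm², and after 2.5 hours switch to Essential 8 containing 4% Geltrex, mixed cold, and 10 µM Y-27632. Withdraw the inhibitor 24 hours after seeding, and renew the overlay daily. Before testing solvents, confirm that untreated wells contain amnion-like cells and a few percent triple-positive cells on Thursday.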